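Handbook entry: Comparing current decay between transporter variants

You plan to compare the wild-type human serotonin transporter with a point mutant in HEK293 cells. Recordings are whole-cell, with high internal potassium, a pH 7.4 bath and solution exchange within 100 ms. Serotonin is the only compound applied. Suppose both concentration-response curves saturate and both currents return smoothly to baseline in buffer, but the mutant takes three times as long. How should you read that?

1. Check what was applied. Buffer washout can mislead with high-affinity lipophilic amine substrates, which can rebind to this transporter and prolong the current. Labs differ on that effect, so such compounds need checking on your own rig with a fast switch into saturating blocker. These cells receive only serotonin, so ordinary washout at pH 7.4 is appropriate.

2. Use a nearly saturating serotonin concentration for each variant, so that both decays start from comparable occupancy.

3. Keep voltage, temperature and solutions identical, because each can change transporter kinetics.

4. Confirm that exchange is much faster than either decay, since the fit would otherwise describe your perfusion.

5. Fit I(t) = A exp(−t/τ) + C, beginning after exchange is complete. Calculate 1/τ for each cell, so that the comparison reflects variation between cells.

6. State the ionic conditions beside each rate, because rates obtained with high internal potassium and high internal sodium are not interchangeable.

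If the difference holds across cells, report that the mutant's serotonin current decays threefold more slowly, and keep the standard protocol.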